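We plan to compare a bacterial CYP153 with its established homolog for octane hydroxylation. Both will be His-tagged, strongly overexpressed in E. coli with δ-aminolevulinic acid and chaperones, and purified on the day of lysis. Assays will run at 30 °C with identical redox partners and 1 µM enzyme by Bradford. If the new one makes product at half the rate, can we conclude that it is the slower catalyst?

Your comparison matches the amount of polypeptide, while the reaction depends on something that the polypeptide must first acquire. Heavy expression can leave a share of any such protein without its cofactor, and that share can differ between relatives. Neither an affinity tag nor a protein assay tells the two forms apart.

For your P450s, only molecules containing heme contribute. If one preparation were 40% loaded and the other 80%, equally good catalysts would give exactly your twofold difference, and you might abandon a useful enzyme.

My reason for suspicion comes from the CYP152 family, where 45–60% can remain apoprotein even when cultures have δ-aminolevulinic acid, hemin, ferrochelatase and chaperones. The explanation is unknown, but adding hemin to the lysate raises occupancy to about three quarters and holoenzyme yield by about half. The evidence is narrow, so try it on a small scale with your CYP153s.

Split each clarified lysate. Purify one half directly, and give the other 0.02 mg hemin per mg total protein for 16 hours, preferably at 4 °C in darkness, before centrifuging, running Ni-NTA and desalting. Compare total activity and occupancy, using pyridine hemochromagen for heme and Bradford for protein. Since stray hemin also registers, look for a substrate-induced shift toward 390 nm. Adopt the incubation if it helps, and call the new enzyme slower only if the gap persists per properly bound heme.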